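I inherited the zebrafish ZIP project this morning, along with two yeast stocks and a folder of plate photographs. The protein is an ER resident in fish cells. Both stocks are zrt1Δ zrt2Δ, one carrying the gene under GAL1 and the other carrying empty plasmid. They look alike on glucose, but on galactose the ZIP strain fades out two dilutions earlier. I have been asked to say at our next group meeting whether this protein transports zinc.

My first job is to spot both stocks on galactose with and without 20 µM TPEN and see whether the ZIP strain itself recovers. A smaller gap won't do, since I could get that just by hurting the control. If the control struggles, I'll drop the dose.

It feels odd to take zinc from an uptake mutant. Still, a ZIP that drains the ER also fills the cytosol, and that excess may be what hurts. I need TPEN because it gets inside cells, whereas EDTA mostly acts outside. If the protein is simply costly to make, I can't see chelation helping.

My instinct was to feed them zinc, but a sick strain getting sicker could mean two unrelated stresses. I'll include 3 mM ZnCl₂ only as a supporting plate. Improvement there would point me toward ER depletion.

If TPEN rescues, my slide will say "consistent with zinc transport into the cytosol." Then I'll check whether ZRT1 promoter-luciferase and alkaline phosphatase both fall, indicating more cytosolic and less secretory zinc. This reasoning rests on one transporter, so I also want a transport-dead control. For today, my answer is "unresolved."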